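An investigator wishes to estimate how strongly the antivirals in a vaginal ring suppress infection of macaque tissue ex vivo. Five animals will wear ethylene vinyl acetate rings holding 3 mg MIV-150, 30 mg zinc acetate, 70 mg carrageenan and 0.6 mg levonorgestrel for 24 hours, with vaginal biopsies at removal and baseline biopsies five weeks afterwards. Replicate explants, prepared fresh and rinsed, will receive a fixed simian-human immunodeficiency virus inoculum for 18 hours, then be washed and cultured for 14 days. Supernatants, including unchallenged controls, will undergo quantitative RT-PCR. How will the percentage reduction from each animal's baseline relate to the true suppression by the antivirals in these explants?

The comparison is fair if each animal's tissue would be similarly susceptible on both dates without antivirals. Levonorgestrel might seem to threaten this, but progestin-driven epithelial thinning develops over days to weeks, and this ring is worn for only 24 hours. Explants also meet the virus through their cut surfaces, so epithelial thickness and mucus matter little. Any progestin effect would be expected to favour infection, slightly understating protection. By contrast, MIV-150 inhibits reverse transcription at nanomolar concentrations and is delivered directly to the tissue.

Five weeks allows the drugs to clear and the biopsy sites to heal. Menstrual stage may differ between dates, but in animals whose cycles are not synchronized, this mainly adds scatter, as does variation in target cell numbers among explants. Washing removes most of the inoculum, so rising viral RNA reflects replication.

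The percentage reduction should therefore approximate the true suppression by the antivirals retained in the rinsed explants, with no substantial systematic bias, although five animals will give only modest precision.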